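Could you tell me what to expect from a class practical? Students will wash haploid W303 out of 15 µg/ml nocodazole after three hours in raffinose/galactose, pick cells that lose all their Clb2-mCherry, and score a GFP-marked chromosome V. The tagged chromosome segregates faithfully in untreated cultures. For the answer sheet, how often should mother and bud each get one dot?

One might suspect the tag of causing errors, but its behaviour in untreated cells answers that.

Your students will be choosing cells by a go signal and expecting the preparations behind it to be complete. Yet a stop signal that shrinks with each completed step can lose control just short of the end.

Kinetochores take up to an hour to reattach, and the stragglers probably can't keep APC/C reliably off. Clb2 then disappears with a chromosome still loose. An answer sheet saying "always" would mark real errors as bad counting.

With this protocol, Clb2 destruction is no guarantee of a satisfied checkpoint. About six in ten cells that complete it begin with Mad2 still at kinetochores, despite the washout. Expect one dot each in a little over nine divisions in ten. That sounds reassuring, but it covers only one chromosome. Have students put their error frequency p into 1 − (1 − p)^16, which assumes sixteen alike, independent chromosomes: a p of 0.075 would imply errors in about 70% of cells. On the sheet, label Clb2 decline "APC/C activation, attachment unknown".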